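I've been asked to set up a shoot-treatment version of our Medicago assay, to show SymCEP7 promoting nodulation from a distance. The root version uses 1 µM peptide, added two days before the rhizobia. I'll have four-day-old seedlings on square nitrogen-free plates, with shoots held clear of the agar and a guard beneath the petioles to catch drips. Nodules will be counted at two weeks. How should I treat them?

The obvious objection is that peptide could trickle onto the roots, but the clearance and drip guard take care of that.

What needs thought is that my only recipe was tuned for a different point of entry. If a tissue lets a substance through slowly and sparingly, people compensate by giving plenty and giving it early. Take that tissue out of the path and the compensation may become an overdose.

Here the tissue is the root endodermis, and the destination is CRA2 in the shoot vasculature. Petiole application probably gets much more peptide there. If I copied the recipe, I should expect fewer and later nodules than with water, and might decide that the long-distance signal is a negative one. I couldn't have deduced that reversal from access alone, and its mechanism is unknown.

I'll therefore work from the petiole response: promotion between 10 pM and 10 nM, nothing detectable at 100 nM, and inhibition at 1 µM. My positive control will be 10 nM, within a tenfold series from 1 pM to 1 µM plus water, at about 24 plants each. Every seedling gets 10 µl, restored daily for five days. The two-day lead belongs to the root method, so I can start at inoculation. I won't leave it until the following day, when the boost appears to be lost.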